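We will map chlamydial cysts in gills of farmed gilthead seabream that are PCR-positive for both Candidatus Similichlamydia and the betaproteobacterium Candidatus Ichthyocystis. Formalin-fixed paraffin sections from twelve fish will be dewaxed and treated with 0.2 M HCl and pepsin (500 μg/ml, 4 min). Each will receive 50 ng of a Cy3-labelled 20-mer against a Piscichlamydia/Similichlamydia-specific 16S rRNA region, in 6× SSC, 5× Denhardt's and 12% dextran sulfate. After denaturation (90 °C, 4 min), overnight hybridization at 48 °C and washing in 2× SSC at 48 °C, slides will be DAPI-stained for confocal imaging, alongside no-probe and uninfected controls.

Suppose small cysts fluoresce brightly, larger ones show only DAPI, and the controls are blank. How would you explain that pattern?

With two organisms in these gills, the first thing to consider is whether the probe distinguishes them. Your hybridization has no formamide, dextran sulfate raises the effective probe concentration, and 2× SSC at 48 °C is a fairly permissive wash. Densely packed Ichthyocystis could therefore amplify weak mismatched binding, which neither control would reveal. However, a betaproteobacterium should differ at several positions in a lineage-specific chlamydial 20-mer, and that is strongly destabilising. General stickiness of the DNA or Cy3 should also light up the large, bacteria-filled cysts. Their darkness argues against indiscriminate binding, and a quick alignment against Ichthyocystis 16S would check the remaining doubt.

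The opposite risk is that processing has silenced large chlamydial cysts. Formalin crosslinks restrict access, while HCl, pepsin and heating can release or damage RNA as well as expose it. DAPI could still stain such cysts because it is small and binds DNA. But sectioning opens the large cysts, so the probe need not cross an intact wall, and bright small cysts on the same slide show that rRNA survives and hybridizes. Mature chlamydial forms could have fewer ribosomes or tougher envelopes, but that would more likely give dim or patchy staining than a consistently blank class. The blank no-probe sections also exclude fixation-induced autofluorescence as the source of the bright signal.

The likeliest explanation is that you are seeing the two infections in separate cysts: the small, Cy3-positive ones contain Similichlamydia, and the larger, DAPI-only ones contain Ichthyocystis, which this probe should not detect. That fits the PCR results better than young and old stages of one chlamydia. The large cysts are identified by inference, so an Ichthyocystis-specific probe in a second colour would make that assignment direct.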